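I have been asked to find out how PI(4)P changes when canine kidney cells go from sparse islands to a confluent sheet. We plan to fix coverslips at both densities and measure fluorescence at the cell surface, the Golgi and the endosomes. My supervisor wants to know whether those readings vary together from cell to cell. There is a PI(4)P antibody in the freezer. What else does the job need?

The cell-to-cell requirement decides the stain. In fixed human cultures, the antibody gives the plasma membrane with saponin and the Golgi with digitonin, losing the other pool either way. Two coverslips would never give me both readings for one cell. Purified, dye-labelled SNAP-P4C, a PI(4)P-binding probe from SidC, shows all three pools in HeLa cells with saponin alone. That advantage could come from the probe or from the conditions, so I will copy the entire procedure.

I will warm 4% paraformaldehyde with 0.2% glutaraldehyde in PBS to 37°C, add it, and leave it for 20 minutes at room temperature. After two rinses comes a 20-minute quench in PBS with 50 mm ammonium chloride (50 millimolar). Then the coverslips go onto ice for a wash in cold buffer made of 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. They stay on ice for 45–60 minutes in that buffer plus 5% BSA, 0.5% saponin and 500 nM probe. Following three cold washes, I will post-fix in 2% paraformaldehyde in PBS, for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

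Mine are dog cells, so each pool needs checking. The first batch gets a Golgi marker and separate 30-minute treatments before fixation with vehicle, 100 nM GSK-A1 or 100 nM PI4KIIIβ-IN-10. The first inhibitor should dim the surface and the second the Golgi. An absent or unresponsive pool would send me to live cells weakly expressing the GFP-tagged probe for comparison, and then to trying changes in fixation or detergent.

I must avoid cells that strongly express a PI(4)P sensor, which can wipe out staining, and I cannot rank the compartments' lipid content by brightness. I will get the probe and stain both densities with the one saponin recipe.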